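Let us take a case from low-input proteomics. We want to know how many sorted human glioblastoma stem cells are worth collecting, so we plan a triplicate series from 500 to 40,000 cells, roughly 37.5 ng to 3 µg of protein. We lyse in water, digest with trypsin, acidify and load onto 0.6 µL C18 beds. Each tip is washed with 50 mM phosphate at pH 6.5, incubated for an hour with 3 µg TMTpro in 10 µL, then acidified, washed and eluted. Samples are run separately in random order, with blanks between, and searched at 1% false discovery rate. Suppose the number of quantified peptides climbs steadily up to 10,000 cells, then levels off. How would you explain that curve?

I first convert the bend into mass: 10,000 cells is about 750 ng of protein. Below that, adding material lifts more peptides above the detection threshold. Somewhere around 0.5–1 µg, a typical nanoflow run becomes limited by sequencing speed, separation and dynamic range, so a plateau here is what I'd expect.

Could the fixed tag dose produce it instead? Three micrograms of TMTpro is about 7 nmol. I estimate roughly 1 nmol of peptide amines at 10,000 cells and 4 nmol at 40,000, assuming complete recovery. That leaves about a sevenfold excess at the bend and nearly twofold at the top. The mild pH slows labelling, but it also slows reagent hydrolysis, and the bed concentrates the reactants for an hour. Some incomplete labelling in the largest samples is plausible, but the reagent should be far from exhausted where the curve turns.

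At the low end the excess is large, but pH 6.5 disfavours stable labelling of serine and threonine, and histidine adducts are labile. Side reactions would have to remove most identifications to rival a twentyfold difference in input, which seems unlikely. Searching with variable tag modifications would check both ends using the same data.

I also consider the bed's capacity. A 0.6 µL C18 bed should hold a few micrograms, so it might lose some hydrophilic peptides at the highest load, but hardly at 750 ng.

I'd read the curve as ordinary saturation: depth is limited by sample up to about 10,000 cells, and mainly by the LC-MS method beyond that. About 10,000 cells per sample is worth collecting for this workflow. More would probably pay off only with longer gradients or fractionation, with the tag dose scaled accordingly.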